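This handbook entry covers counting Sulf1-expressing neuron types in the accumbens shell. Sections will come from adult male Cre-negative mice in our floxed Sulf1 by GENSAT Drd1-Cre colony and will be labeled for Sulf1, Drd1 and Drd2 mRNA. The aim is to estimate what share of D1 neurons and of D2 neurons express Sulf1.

1. Confirm the genotype on the record. Conditional males from this colony lose Sulf1 signal in most shell D2 and D1 neurons, but these animals carry no Cre, so that concern does not apply.
2. Classify each neuron by its own Drd1 or Drd2 mRNA, which identifies the two types in this tissue.
3. Set aside the few cells expressing both, since they fit neither class cleanly.
4. Count Sulf1 dots against the assay's background threshold, and report each population's positive share as its baseline.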